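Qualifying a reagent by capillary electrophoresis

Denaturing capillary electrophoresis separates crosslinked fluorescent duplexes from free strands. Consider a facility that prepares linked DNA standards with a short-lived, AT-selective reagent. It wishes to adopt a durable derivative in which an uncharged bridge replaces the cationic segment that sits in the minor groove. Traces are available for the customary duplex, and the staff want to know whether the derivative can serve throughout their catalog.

Run both reagents on sites the original rejects as well as the site it favors. The cationic segment may both attract the reagent to AT-rich DNA and exclude it from GC sites. Its removal can therefore invert the preference, making the customary duplex a misleading positive control.

Use matched, single-site duplexes with one or two GC substitutions at central, reacting and flanking positions. Match reaction conditions, and keep each reagent below saturation on its best substrate. Using peak areas corrected for migration time, calculate crosslinked area divided by the sum of crosslinked and free-strand areas. Rank the duplexes separately for each reagent.

Next, identify the modified bases through heat depurination, piperidine cleavage and fragment analysis, which also exposes adducts confined to one strand. Verify the intact product's added mass, bearing in mind that isomers weigh the same.

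Approve the substitution only when rankings and reaction positions coincide. Reversal is sparsely documented and its mechanism is unproven, so the panel must decide each case.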